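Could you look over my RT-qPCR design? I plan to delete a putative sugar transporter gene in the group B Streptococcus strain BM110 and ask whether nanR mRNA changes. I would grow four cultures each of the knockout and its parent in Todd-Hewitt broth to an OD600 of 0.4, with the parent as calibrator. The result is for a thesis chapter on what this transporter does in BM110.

Your parent strain is the right calibrator. BM110 misleads when its nanR level is taken as the baseline for clonal complex 17. It lacks SagCOH1II, the restriction-modification system that raises nanR by methylation in about nine out of ten members of that lineage, so most of them read high against it.

Your chapter concerns BM110 itself, and your knockout will come directly from it. Both strains will lack the system, which means that carriage cannot account for any difference between them. Calibrating to a carrier such as COH1 would only mix strain differences into the effect of your deletion.

1. Grow the eight cultures in one batch of broth and harvest at your chosen density.
2. Prepare DNase-treated RNA and measure nanR and gyrA, with your usual controls.
3. Subtract the gyrA Ct from the nanR Ct for each culture.
4. Subtract the parent's mean ΔCt from the knockout's to obtain ΔΔCt.

Report 2^−ΔΔCt, with its confidence interval, as the effect of the deletion in BM110.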